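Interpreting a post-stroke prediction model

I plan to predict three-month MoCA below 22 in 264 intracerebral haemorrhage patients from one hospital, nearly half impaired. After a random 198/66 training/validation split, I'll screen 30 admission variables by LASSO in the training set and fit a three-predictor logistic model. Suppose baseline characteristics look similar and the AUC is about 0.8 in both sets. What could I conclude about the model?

Let's ask what separates our 66 validation patients from the other 198. Only chance does, so similar baseline characteristics are expected and add little evidence. What helps is that selection and fitting stayed in the training set, where roughly 95 events reasonably support a small model.

Could we have drawn a lucky split? With about 31 impaired and 35 unimpaired validation patients, an AUC of 0.8 has a standard error of roughly 0.055, giving a 95% interval of about 0.69 to 0.91. Luck could easily turn 0.75 into 0.8, but hardly a useless model into this one. It limits our precision, and means that matching AUCs cannot exclude modest overfitting, but the signal stands.

Now let's consider what both sets share. They have the same referral pattern, the same MoCA administration and the same requirement to survive and complete testing. If low education or aphasia lowers scores independently of stroke-related cognitive decline, that helps prediction in both sets, and their agreement cannot expose it. This limits what we claim, without invalidating prediction of the stated outcome.

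We can therefore conclude that the model has internally validated, probably useful discrimination for MoCA below 22 among assessable survivors at this hospital, ranking an impaired patient above an unimpaired one about four times in five. We have not shown that its probabilities are calibrated, that its three predictors are causal or uniquely best, or that it works elsewhere. We should report the interval and calibration, bootstrap the whole procedure including LASSO, and test in another hospital before wider use.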